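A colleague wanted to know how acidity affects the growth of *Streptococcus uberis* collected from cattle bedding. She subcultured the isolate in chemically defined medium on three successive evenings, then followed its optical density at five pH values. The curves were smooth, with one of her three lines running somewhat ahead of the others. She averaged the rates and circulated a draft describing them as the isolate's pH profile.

The draft needs evidence that the measured cells still match the isolate. In the related *S. agalactiae*, one to three overnights in defined medium can enrich mutants of FabT, which represses fatty acid synthesis. That finding rests on one background and recipe and may not extend to *S. uberis*. Still, the faster line deserves attention, and averaging cannot correct for a genetic change.

She should regrow that line in Todd Hewitt and measure it again beside the original stock. Acclimation should fade, while an inherited advantage should remain. She should also passage triplicates in each medium and sequence the *fabT* homolog from whole cultures after passages one and three. Mixed peaks would indicate variants, though those below about 15–20% may be missed. If everything stays wild type and the advantage fades, her preparation is reasonable.

Otherwise, she should repeat the profile using Todd Hewitt starters harvested near OD600 0.4, washed twice, and placed directly into the test media at 0.05. Rates should come from log-linear growth after one or two doublings, with *fabT* checked at inoculation and at the end for every pH.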